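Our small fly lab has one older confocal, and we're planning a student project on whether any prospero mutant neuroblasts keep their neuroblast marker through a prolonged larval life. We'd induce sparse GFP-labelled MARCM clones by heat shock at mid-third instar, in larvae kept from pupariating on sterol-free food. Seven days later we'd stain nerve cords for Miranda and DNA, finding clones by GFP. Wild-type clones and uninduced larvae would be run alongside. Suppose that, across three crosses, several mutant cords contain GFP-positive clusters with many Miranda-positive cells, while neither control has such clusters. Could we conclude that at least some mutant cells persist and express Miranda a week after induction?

The claim is only that some mutant cells are present and express Miranda at day seven. It requires that GFP identifies homozygous mutant cells, that the clones date from the heat shock, and that the Miranda signal belongs to the labelled cells.

The timing is the most vulnerable step. Heat-shock FLP can leak, and an extended larval life gives it extra days to act. A prospero clone arising on day four could overgrow into a Miranda-rich cluster even if every clone induced on day zero had died. However, leaky recombination would also produce clusters in uninduced larvae from the same crosses, and these have none. The same control weighs against older, spontaneous clones. Loss of GAL80 without loss of prospero should merely label normal lineages, like those in the wild-type control.

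Miranda could be misassigned if an older confocal blurred a neighbouring neuroblast into a clone. That might explain a cell or two at the edge, but hardly many cells within a cluster, since ordinary optical sections resolve cells of this size. GFP bleed-through would also affect the wild-type clones. Moreover, the contrast fits the known biology: a normal nerve cord lineage has at most one neuroblast, whereas daughters lacking Prospero fail to differentiate and accumulate as neuroblast-like cells.

Sterol deprivation lowers ecdysone and might itself prolong neuroblast life, and the larvae surviving a week may be unrepresentative. These effects would matter for estimating how often cells persist, or for extrapolating to normal development, but neither can undo an observation that they exist under these conditions. Likewise, the stained cells may be descendants of those first made mutant, which is what persistence ordinarily means for a dividing clone.

The result would therefore support the conclusion that at least some mutant cells persist and express Miranda a week after induction. There is little risk of being misled on that point, and the project can go ahead as designed.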